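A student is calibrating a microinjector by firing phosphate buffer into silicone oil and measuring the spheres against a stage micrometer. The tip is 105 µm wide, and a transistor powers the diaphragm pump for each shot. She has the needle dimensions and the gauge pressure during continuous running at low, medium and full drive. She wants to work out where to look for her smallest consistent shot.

Follow one shot from rest. As a simple model, let pressure rise as P(t) = Pₛ(1 − exp(−t/τ)), where Pₛ is the steady pressure and τ is the rise time. Flow starts at the capillary threshold P꜀ = 2γ/R, for interfacial tension γ and meniscus radius R. Solving gives the delay:

t₀ = −τ ln(1 − P꜀/Pₛ).

A small threshold fluctuation δP shifts this delay by τδP/(Pₛ − P꜀). Low drive therefore starts both late and unpredictably. Pulses must grow to fire reliably, and she should expect about double the minimum volume. Pressure also stays below Pₛ, so a Poiseuille calculation from her gauge readings overestimates brief shots.

She should thus choose full drive, no restrictor and 10 ms. Calculating V = πd³/6 for replicate drops, she should trim 1–2 ms at a time and keep the last duration before misses or sharply increased scatter. Roughly 25 nL is a plausible starting expectation. The model has not been directly tested, so she should verify that setting with new drops and compare a medium-drive series.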